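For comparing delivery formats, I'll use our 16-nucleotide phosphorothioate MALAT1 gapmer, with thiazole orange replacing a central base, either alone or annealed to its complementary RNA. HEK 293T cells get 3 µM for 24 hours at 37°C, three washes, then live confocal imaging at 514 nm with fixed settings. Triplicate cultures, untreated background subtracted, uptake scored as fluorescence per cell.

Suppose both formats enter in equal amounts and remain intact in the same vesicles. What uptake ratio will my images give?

Scoring uptake by fluorescence assumes that each molecule is equally bright in both formats. That is roughly true of conventional dyes on a terminal linker, but I doubt it for thiazole orange. This dye loses excitation energy by twisting about its methine bridge, and becomes bright when that motion is restrained. In place of a central base, it is a hybridisation sensor: stacked within the RNA duplex it should shine, while in the flexible single strand it should be dimmer.

Could the cell erase that difference? The single strand would brighten on binding MALAT1, but that RNA is nuclear and out of reach from vesicles. Protein binding to the phosphorothioate backbone could restrain the dye somewhat, but it would have to mimic duplex stacking on most molecules to equalise the signals, which seems unlikely.

I therefore expect an apparent duplex-to-single-strand uptake ratio above one, roughly severalfold, although the true ratio is one. The exact value depends on the sequence and vesicle environment and needs measuring. Fixed settings and background subtraction will not correct it. I would compare equal concentrations of both formats in lysate at endosomal pH to estimate the bias, and measure uptake with a terminal dye such as Alexa Fluor 647, after confirming that annealing leaves its brightness unchanged.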